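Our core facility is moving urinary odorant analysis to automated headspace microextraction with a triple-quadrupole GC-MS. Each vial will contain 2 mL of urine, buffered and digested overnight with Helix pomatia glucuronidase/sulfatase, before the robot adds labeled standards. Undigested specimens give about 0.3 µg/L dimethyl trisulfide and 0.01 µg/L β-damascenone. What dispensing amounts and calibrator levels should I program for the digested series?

The signal from each vial reflects the odorant originally present plus whatever digestion releases or forms. The second contribution can dominate even for molecules with no apparent conjugation site, and it arises before the fiber samples anything. Settings copied from undigested urine will therefore be too low on your instrument too.

Plan for roughly fifteen times as much trisulfide and thirty times as much damascenone, or about 4.5 and 0.3 µg/L of original urine. Multiplying by 2 mL gives dispensing amounts of 9 ng and 0.6 ng. Hold those constant in the calibrators and vary the analyte from one fifth to five times as much: 1.8–45 ng of trisulfide and 0.12–3 ng of damascenone per vial. Retain a weaker standard mixture for undigested specimens.

The multipliers are tentative and apply to solvent extraction, while headspace heating may alter reactive compounds. Establish your own by running several donors with and without digestion, alongside enzyme-only and enzyme-free incubations. Check qualifier transitions for new interferences, and reserve urine for repeats at other spike levels.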